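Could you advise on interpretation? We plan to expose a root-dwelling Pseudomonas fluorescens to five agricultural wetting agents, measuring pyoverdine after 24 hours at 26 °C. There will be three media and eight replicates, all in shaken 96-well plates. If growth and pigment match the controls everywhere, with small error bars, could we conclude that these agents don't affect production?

Your design varies the food while holding the housing constant. When a constant ingredient skews an experiment, every variation inherits the skew, and consistency looks more persuasive than it is. Fly geneticists meet this when different constructs all fail to restore a behaviour because a DNA fragment common to them disrupts it, for reasons still unknown.

Your common component is the well. It may limit oxygen and so depress control production, leaving an inhibitor little to reduce. You would then clear an agent that acts under other conditions.

You could conclude only that you found no substantial effect in microplates. In P. aeruginosa, plate negatives can become clear reductions in flasks. I can only suspect that for your species, so test all five agents in 5 mL cultures in 50 mL flasks at 180 rpm, alongside plates. Use one of your media, three biological replicates and solvent controls for each vessel. Extend the claim to both formats only if both exclude a meaningful change in density-normalized pyoverdine.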